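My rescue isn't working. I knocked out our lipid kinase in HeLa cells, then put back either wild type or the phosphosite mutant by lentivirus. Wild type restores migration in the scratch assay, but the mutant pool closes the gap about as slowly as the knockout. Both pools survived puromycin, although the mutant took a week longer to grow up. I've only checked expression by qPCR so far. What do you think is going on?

My best bet is that the mutant pool makes too little protein, which qPCR can't exclude. The extra week in puromycin suggests low viral titer, leaving fewer integrations and a bottlenecked population. The mutant could also be unstable or inactive, or the site may really be needed for migration.

Blot both pools beside parental and knockout cells. If mutant protein and mRNA are both low, retransduce with titered viruses at a matched MOI of about 0.3. If only protein is low, compare stability by cycloheximide chase, and match levels with an inducible vector.

If protein matches, sequence the insert and repeat with independent pools, using low serum or mitomycin C, since slow proliferation also delays closure. A persistent defect implicates the site, so check lipid kinase activity and localization next. If it's an alanine mutant and is inactive even at rest, the substitution itself may be to blame, so test whether glutamine, which is polar but can't be phosphorylated, preserves basal activity.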